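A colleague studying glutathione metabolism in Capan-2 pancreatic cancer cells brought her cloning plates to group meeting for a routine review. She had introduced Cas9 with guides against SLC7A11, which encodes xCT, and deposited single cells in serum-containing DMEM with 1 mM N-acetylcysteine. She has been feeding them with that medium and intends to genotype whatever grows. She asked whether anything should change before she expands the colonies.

Her medium is appropriate. N-acetylcysteine fails when GCLC is deleted, because cysteine can no longer be built into glutathione. Those cells undergo mainly apoptosis and call for fresh 3 mM reduced glutathione with 100 µM β-mercaptoethanol. She targeted xCT, which leaves the synthetic enzymes intact. Her knockouts face ferroptosis from cysteine shortage, and N-acetylcysteine bypasses the missing transporter. She should expand and genotype as planned. Since findings vary among labs, she should also confirm that withdrawing the supplement raises lipid peroxides and kills her clones.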